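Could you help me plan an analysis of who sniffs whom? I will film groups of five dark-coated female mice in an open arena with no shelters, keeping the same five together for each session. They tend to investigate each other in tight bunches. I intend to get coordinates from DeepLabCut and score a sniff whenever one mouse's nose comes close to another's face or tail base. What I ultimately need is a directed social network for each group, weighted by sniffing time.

Your network depends on having noses and tail bases during bunching, which is when multi-animal DeepLabCut drops keypoints. A missing nose becomes an unscored sniff, so settle the tracking first.

1. Reserve some bunched scenes, exclude them from all training, and label them by hand.
2. Run multi-animal tracking with six points per mouse. Using only two risks failed track stitching.
3. Score the reserved scenes as correct points divided by all true points. Dividing by predicted points would overlook the very omissions that erase sniffs. If the score is good enough, keep this tracker and go to step 9. If missing points dominate, continue.
4. Correct the identity swaps, then draw two tracked points per mouse onto the videos, giving each female her own color.
5. Create a single-animal project with EfficientNet_b0. Define a body part for every mouse and landmark, such as `orange_nose` and `purple_tailbase`.
6. Label according to the markers, estimating parts hidden beneath other mice. Train and predict on marked videos.
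7. Add roughly 200 frames per round until held-out accuracy stops rising.
8. Score the reserved scenes again, counting misplaced points and wrong identities separately. Expect more correct points. However, misplacements sometimes increase and could create false sniffs, while identity errors, which credit the wrong female, don't always fall.
9. Apply your distance rule to the chosen coordinates, and sum the time for each ordered pair to get the edge weights.

The advantage is established for small groups of black mice in DeepLabCut 2.2.3. Newer versions and transfer to new animals or sessions need checking, so include reserved scenes from any group you intend to analyze without training on it.

Build the networks from the marked project if it gets more reserved points right with few enough misplacements for your sniff rule. Otherwise, keep the multi-animal output.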